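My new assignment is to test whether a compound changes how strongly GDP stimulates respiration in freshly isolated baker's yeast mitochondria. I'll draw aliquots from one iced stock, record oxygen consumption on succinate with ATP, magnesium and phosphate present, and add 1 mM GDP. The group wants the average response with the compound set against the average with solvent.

Before averaging, I need to ask whether those aliquots are interchangeable, and the first may not be. GDP can lift respiration about 2.3-fold on the opening run, then only about 1.25-fold for hours afterward. Whichever group receives that run inherits an increment roughly five times the rest. Because it happens once, no balanced order can share it out within a preparation.

I'll therefore make the opening GDP trace an untreated one and report it by itself. Beginning 15–30 minutes later, I'll repeat solvent runs, calculating the rate after GDP minus that run's baseline, until two in a row agree within my usual repeatability. Only then will I interleave compound and solvent in balanced order, with enough repeats for the scatter I see. Those runs supply my averages, and a closing solvent run checks that nothing shifted.

I can't assume that resting the stock would do the same job. The pattern is known from a single laboratory and strain, and it could reflect either time or run order. I'll log both and confirm the plateau directly.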